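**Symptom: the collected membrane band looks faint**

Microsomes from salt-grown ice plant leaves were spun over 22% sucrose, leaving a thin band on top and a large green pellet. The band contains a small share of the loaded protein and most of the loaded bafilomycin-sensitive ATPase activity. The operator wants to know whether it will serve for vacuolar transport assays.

Most of the loaded tonoplast marker is in the band, so the membrane has floated as intended. A faint band is worrying when the marker sinks instead. That is expected in Salicornia bigelovii shoots, whose tonoplast settles at an estimated 26–31% sucrose, and it calls for locating the peak on a continuous gradient and choosing new steps around it.

Your recovery rules this out, and the bulky pellet mainly represents other membranes. Keep the 22% cushion, wash and resuspend the band, and continue with your routine proton-pumping check and transport assays.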